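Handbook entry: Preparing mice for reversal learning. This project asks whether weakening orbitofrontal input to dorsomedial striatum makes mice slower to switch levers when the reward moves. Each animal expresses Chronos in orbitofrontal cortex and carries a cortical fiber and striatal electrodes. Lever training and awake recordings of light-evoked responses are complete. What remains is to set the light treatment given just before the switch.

The usual choice is low-frequency stimulation, because it depresses synapses in slices. It carries over to some awake preparations, but here 5 Hz, like theta-burst, may do essentially nothing. Normal learning would then say nothing about the pathway.

1. Pilot five minutes at 60 Hz alongside your other candidates. Expect it to give strong depression, but verify this, since support is limited and results vary between labs.
2. Include a time-matched group given only test pulses, because responses drift.
3. Probe at 0.2 Hz for 30 minutes on either side of treatment, to see whether the change lasts.
4. On responsive electrodes, express peak-to-peak amplitude as a percentage of baseline, then subtract the control change to isolate the treatment effect.
5. Build confidence intervals from one average per mouse, because electrodes are correlated.
6. Track movement, since slowing after 60 Hz could resemble poor learning.
7. Begin reversal testing only once depression is confirmed. Call it a reduced evoked response, because field potentials cannot distinguish weaker synapses from less excitable cortex.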